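Does a validated setting stay valid when the subject changes?

A chamber at 38.5 °C brings C57BL/6J mice to a controlled fever-range temperature, but overheats C58/J mice, possibly because they are hyperactive. The setting contains a hidden assumption about how much warmer a mouse runs than its surroundings. Any calibration can conceal such a property of its original subjects.

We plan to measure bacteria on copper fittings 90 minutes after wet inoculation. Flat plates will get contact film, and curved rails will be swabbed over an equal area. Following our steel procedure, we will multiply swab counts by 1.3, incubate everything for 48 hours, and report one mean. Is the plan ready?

The multiplier is being moved to a new class of object, where it will go on describing the old one. Steel stands where the familiar strain stood, and the multiplier is the chamber setting. Because the true gap is wider on copper, rails will look falsely clean and drag down the mean.

Contact plating typically finds 100–1,000 times more colonies on copper than swabbing does. The probable reason is that damaged cells recover on gel but do not survive elution. No single replacement multiplier is safe, since the gap varies widely.

Drop the pooled mean. Swab both shapes for a direct comparison, plating all the liquid, and report film counts separately. Before converting anything, measure the log gap between methods on flat samples of each copper product and matched steel.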